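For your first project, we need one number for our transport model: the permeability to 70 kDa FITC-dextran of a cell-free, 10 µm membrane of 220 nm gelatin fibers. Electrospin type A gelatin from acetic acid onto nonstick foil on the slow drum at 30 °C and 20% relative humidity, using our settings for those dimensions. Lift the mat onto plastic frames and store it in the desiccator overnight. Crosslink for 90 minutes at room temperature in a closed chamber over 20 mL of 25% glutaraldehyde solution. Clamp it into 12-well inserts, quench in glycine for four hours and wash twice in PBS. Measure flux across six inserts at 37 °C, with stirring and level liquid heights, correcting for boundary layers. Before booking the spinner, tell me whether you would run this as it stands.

The number has to belong to a 10 µm mat of 220 nm fibers, so I want to know whether the membrane in the insert will still resemble the one your settings produce. Spinning at 20% humidity, lifting from nonstick foil and desiccating overnight should all preserve it. On the measurement side, level liquid heights limit pressure-driven flow, and glycine quenches aldehydes that might retain the tracer. Boundary layers could dominate the resistance of such a thin mat, but you already stir and correct for them.

The crosslinking chamber is where conditions change sharply. A 25% glutaraldehyde solution is about three quarters water, and 20 mL in a closed chamber will push the air toward saturation. Uncrosslinked gelatin takes up water readily, so fibers this fine could soften and fuse before enough crosslinks form. Would 90 minutes be too short for that? I cannot count on it, since water enters such thin fibers very quickly. Some swelling in PBS is unavoidable and belongs in your model, but fusion could turn an open mesh into something nearer a gel film, which would pass 70 kDa dextran much more slowly.

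Would the six inserts reveal this? They all get the same treatment, so they could agree closely on the wrong structure. Simply shortening the exposure risks leaving gelatin that dissolves at 37 °C. Crosslinking in ethanol, in which gelatin is insoluble and swells little, is the safer route.

I would not run it as it stands. I am fairly confident the humidity risk warrants a change, although I cannot say how much fusion would occur. Book the spinner, but crosslink the framed mats in dilute glutaraldehyde in nearly anhydrous ethanol. Before measuring flux, soak a crosslinked offcut in PBS at 37 °C and confirm its wet thickness and open fiber network by confocal microscopy.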